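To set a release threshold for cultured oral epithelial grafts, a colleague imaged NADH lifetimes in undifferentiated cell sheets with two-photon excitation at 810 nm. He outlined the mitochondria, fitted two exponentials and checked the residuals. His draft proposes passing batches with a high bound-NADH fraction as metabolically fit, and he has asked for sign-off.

These decays arise from keratin as well as NADH, even inside mitochondrial outlines. Keratin's roughly 1.5 ns emission fits neatly as bound NADH and grows sharply from about 780 nm, so this threshold could reward keratin content.

Before sign-off, he should reimage at 720–750 nm. He should confirm that setting by sweeping 725–810 nm beside keratin-free cells, staying below any graft-specific rise toward 1.5 ns. Because some interference can persist, he should also immunoblot batches for keratin, try a controlled keratin 14 knockdown, and call the fraction apparent.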